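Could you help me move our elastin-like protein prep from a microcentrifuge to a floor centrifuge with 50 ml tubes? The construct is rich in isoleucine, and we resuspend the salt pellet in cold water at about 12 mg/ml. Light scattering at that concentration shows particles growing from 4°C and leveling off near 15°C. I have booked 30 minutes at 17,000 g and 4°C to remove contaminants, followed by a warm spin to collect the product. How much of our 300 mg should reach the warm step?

A hydrophobic elastin-like protein (ELP) aggregates over a range of temperatures, and at the bottom of that range most of it can stay in the supernatant. Your spin sits there, so time matters, probably because early aggregates keep sedimenting.

Use supernatant mass = input × (1 − loss). Provisionally, expect about 200 mg after 30 minutes and 240 mg after a brief spin. These estimates rest on one construct, so check them in your new rotor.

1. Spin matched portions at your intended fill volume for 2, 5, 10 and 30 minutes. Keep acceleration and braking constant, and check sample temperatures afterward.
2. Quantify ELP in both fractions by gel densitometry, correcting for dilution and volume.
3. Calculate loss as pellet ELP divided by total ELP.
4. Adopt the shortest spin that clears contaminants.
5. Warm that supernatant for 30 minutes at room temperature, confirm that it is above 15°C, and spin for 20 minutes at 25°C.

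If losses disappoint you, shorten the spin before trying urea. At 4 M, urea can prevent the warm precipitation altogether.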